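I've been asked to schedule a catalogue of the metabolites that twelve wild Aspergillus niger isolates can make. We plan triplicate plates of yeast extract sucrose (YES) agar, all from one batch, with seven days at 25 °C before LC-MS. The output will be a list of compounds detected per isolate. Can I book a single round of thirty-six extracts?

Variation between yeast extract lots is the obvious concern, but one batch covers everything. What makes me pause is relying on one lavish condition, since an influence can stay invisible outside the setting where it counts. Pigment cells cultured alone can seem indifferent to a hormone-boosting extract simply because the hormone is absent. Similarly, YES lets A. niger make asperrubrol, atromentin and JBIR86 without the regulator LaeA, hiding a requirement seen on Czapek yeast autolysate agar.

That error needs a claim about what production depends on. I am only listing what wild isolates make, and abundant production on YES suits that purpose. One round will do. I'll inoculate all thirty-six plates together, extract three plugs from each on day seven, and book the instrument accordingly.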